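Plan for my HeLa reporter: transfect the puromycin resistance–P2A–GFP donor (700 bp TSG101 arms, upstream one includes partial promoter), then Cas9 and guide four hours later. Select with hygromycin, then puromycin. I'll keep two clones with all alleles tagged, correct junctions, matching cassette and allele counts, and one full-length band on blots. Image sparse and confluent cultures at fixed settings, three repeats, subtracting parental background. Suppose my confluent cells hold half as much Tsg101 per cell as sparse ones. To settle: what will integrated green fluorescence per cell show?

Let's write the signal as the number of Tsg101 molecules, times the fluorescence per molecule, plus any green light from elsewhere. We then ask whether anything besides the first term changes with density.

Could we be counting GFP that isn't attached to Tsg101? The upstream arm carries part of the promoter, so a stray donor copy could express it, and cleavage of the fusion could release it. A constant extra pool equal to the sparse signal would turn a ratio of 0.5 into 0.75. But matching cassette and allele counts argue against stray copies, and a pool that large would be obvious on a GFP blot. With one full-length band, we can set this aside.

Does fluorescence per molecule cancel? Crowded cultures can have more acidic medium and less oxygen, while faster-growing cells hold more newly made, immature GFP. In normally fed monolayers, though, cytosolic pH is buffered and maturation is quick relative to growth, so we'd expect roughly a few percent of difference, far short of twofold.

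What about cell shape and background? Confluent cells are smaller and taller, which changes pixel brightness and autofluorescence per cell. That could matter for a dim reporter, but integrating over the whole cell depth and subtracting parental cells at the same density handles it.

We should therefore see about half the background-subtracted integrated green fluorescence per cell in confluent cultures, in both clones. Mean pixel brightness may fall less, because the remaining protein occupies a smaller footprint.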